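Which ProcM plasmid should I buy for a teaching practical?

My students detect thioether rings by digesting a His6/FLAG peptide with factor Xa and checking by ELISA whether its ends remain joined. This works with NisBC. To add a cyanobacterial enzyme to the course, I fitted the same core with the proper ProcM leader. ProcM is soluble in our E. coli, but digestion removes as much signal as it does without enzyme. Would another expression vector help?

Before buying one, replace FLAG with HA. The enzyme has to process the whole tagged core, so acceptance by NisBC doesn't guarantee acceptance by ProcM, however promiscuous it is. Strongly charged FLAG can leave active ProcM looking dead even with the correct leader, and the more neutral HA can restore ring formation.

Keep everything else fixed, detect with the appropriate antibody, and compare each version's digested/mock-digested ratio with its no-enzyme control. Support for this fix is slim, so confirm it before class. Revisit the tags for any further enzyme you add.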